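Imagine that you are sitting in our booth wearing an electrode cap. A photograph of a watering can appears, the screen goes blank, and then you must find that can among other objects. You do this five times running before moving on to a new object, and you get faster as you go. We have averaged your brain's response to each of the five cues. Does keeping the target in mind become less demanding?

Ordinarily we would call the late voltage a late positive component and equate higher with harder, but that assumes the wave is positive. Photographs can evoke a frontocentral negative slow wave instead. Repetition shrinks it, voltage climbs, and your improvement gets reported as strain.

So look before you label. Average all presentations, inspect Fz, Cz and Pz against averaged mastoids, and map 475–700 milliseconds. If it's negative and frontocentral, take the signed mean at Cz, keeping the earlier N2 and N400 separate. This interpretation is still tentative, so compare it with behaviour.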